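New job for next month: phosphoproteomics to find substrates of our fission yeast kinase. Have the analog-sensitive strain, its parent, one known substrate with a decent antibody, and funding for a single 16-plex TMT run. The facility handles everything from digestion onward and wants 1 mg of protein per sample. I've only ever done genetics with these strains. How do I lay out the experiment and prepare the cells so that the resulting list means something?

I'd run four groups in biological quadruplicate: analog-sensitive and parent, each with inhibitor or DMSO. The parent reveals off-target drug effects, and a short treatment favors direct substrates.

- Pilot with your known substrate, provided the antibody detects its phosphorylation or a mobility shift. Try 1, 5 and 20 µM of your analog for 5, 10 and 20 minutes, and choose the mildest, shortest treatment giving clear loss.
- Grow four independent cultures per strain to an OD of about 0.5, then split each for treatment. Start with 100 mL per sample and check the yield in a practice prep.
- Stop cultures with cold TCA to 10% before spinning, because harvesting live cells triggers stress signaling. Stagger additions to keep timing exact.
- Wash with cold acetone and bead beat in buffered 8 M urea with phosphatase inhibitors, without heating. Agree on the buffer with the facility first.
- Process one complete replicate per batch, quantify by BCA after dilution, and blot every sample before submitting.

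Ask for randomized channels and an unenriched proteome measurement. Rank sites that fall significantly more in the sensitive strain than the parent, using a strain by treatment interaction at 5% FDR. These remain candidates until tested with purified kinase.

If your kinase acts only briefly in the cell cycle, synchronize first, or its sites may be too dilute to detect.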